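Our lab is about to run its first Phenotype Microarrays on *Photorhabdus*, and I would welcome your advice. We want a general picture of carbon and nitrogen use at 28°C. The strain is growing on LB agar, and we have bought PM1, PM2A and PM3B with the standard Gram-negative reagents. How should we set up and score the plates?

Use ammonium-free M9 as your inoculating fluid. The standard reagent, IF-0a, is reported to curb this organism's growth and respiration, risking false negatives across entire plates.

Prepare sterile salts at pH 6.8 with 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, then bring Dye Mix A to 1×. Expect your strain to need organic nitrogen, and supplement PM1 and PM2A with 0.05% w/v Casamino Acids. The sole supplement for PM3B is 20 mM D-mannose.

Swab 48-hour colonies into each mix until transmittance reaches 85%, then make a further 1:100 dilution. Dispense 100 µL per well in triplicate plates, taking readings every quarter hour for 48 hours. Curves that reliably exceed the negative control show respiration, though not necessarily growth.

The recommendation traces to a single laboratory, so begin with a small test of M9 against IF-0a. Include both supplements in each, and hold cells and dye constant. A weaker IF-0a signal then identifies the base fluid as the cause.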